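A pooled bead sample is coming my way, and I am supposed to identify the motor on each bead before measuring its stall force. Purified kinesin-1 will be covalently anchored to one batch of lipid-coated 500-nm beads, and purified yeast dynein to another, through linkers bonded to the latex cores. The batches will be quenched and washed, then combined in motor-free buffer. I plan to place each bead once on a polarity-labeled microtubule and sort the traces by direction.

A stall tells me which motors are pulling, and that need not be everything a bead carries. The difference matters for lipid-coated beads loaded from rat brain or Dictyostelium releasate. Those usually pull one way throughout a placement, yet many pull the other way after being released and returned to the same microtubule. With such a sample, I would lift, release and retest before naming any bead's motors.

Could one of my beads conceal an opponent? Each batch meets just one purified motor, and that motor is covalently fixed to the core before the batches meet. It cannot move to another bead, even if lipids exchange. Every bead therefore has at most one motor type.

Reversal in the mixed preparations might come from rotation bringing a different patch of motors to the microtubule. On my beads, every patch offers the same motor. It might instead come from resetting a contest between teams, but my beads have no rival team. Under either explanation, one placement gives me the identity.

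That leaves the ordinary procedure.

1. I'll trap a single free bead in ATP-containing buffer and calibrate the trap stiffness.
2. I'll choose a microtubule and read its orientation from the polarity label.
3. I'll lower the bead once and collect the stalls needed for the force measurement.
4. I'll assign plus-directed beads to kinesin-1 and minus-directed beads to dynein, leaving beads that never move unassigned.
5. I'll calculate each stall force as stiffness multiplied by the plateau displacement from the trap center.

I'll book the session for one placement per bead, as planned, and build the two force distributions by sorting on direction.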